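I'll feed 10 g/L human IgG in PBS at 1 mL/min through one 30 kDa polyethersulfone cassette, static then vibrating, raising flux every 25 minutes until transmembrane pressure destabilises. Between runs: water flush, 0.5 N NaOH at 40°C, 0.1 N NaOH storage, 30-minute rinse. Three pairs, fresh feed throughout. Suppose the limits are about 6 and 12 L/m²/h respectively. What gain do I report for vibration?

If the apparent doubling turned out to be wrong, the likeliest hidden cause would be the membrane's history. Vibration always comes second, after a fouling run and hot caustic, so a consistent change in the membrane could reproduce across pairs and be credited to vibration.

Leftover protein would lower permeability and tend to handicap the vibrating run, understating the gain. Caustic could instead loosen the membrane and flatter it. However, polyethersulfone tolerates this kind of cleaning well, and hot 0.5 N NaOH removes IgG effectively. Your endpoint is also the flux at which pressure stops holding steady, which depends mainly on how quickly retained protein is carried away from the surface. A modest permeability change shifts the pressure needed at each flux much more than it shifts that limit. To fake a doubling, cleaning would probably have to cause substantial leakage of 150 kDa IgG through a 30 kDa membrane. That damage would persist into the next static run, so it could not give 6 and 12 alternately across three pairs.

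The other possibility is that residual alkali aggregates the incoming IgG and brings on fouling early. After a 30-minute rinse, with buffered feed and the same preparation between runs, that is unlikely to favour either mode enough to matter. Rinse pH and clean-water permeability are quick ways to confirm recovery, and I would expect both to be fine.

Report about a twofold gain in critical flux, from roughly 6 to 12 L/m²/h, or an increase of about 100%. State that it applies to 10 g/L IgG in PBS at 1 mL/min feed, with your vibration setting and 25-minute steps. Give the last stable and first unstable flux for each mode, since the step size sets how precisely you know the ratio.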